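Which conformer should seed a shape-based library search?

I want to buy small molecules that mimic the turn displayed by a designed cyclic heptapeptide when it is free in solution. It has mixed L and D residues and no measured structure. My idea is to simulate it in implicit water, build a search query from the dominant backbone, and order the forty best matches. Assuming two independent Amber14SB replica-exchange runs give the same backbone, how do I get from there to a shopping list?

A query built from those two runs could buy you forty mimics of a turn that the real peptide rarely adopts. The search scores would not warn you, because they only measure resemblance to the query.

For small cyclic peptides in implicit solvent, duplicates of a protocol match better than different protocols do, and they can match on a non-native backbone. The ring couples its torsions, and two runs facing the same barrier need not reach equilibrium to agree. Amber14SB replica exchange is often right, but no single protocol is dependable across these peptides. Get your query from a pooled ensemble:

1. Do one replica-exchange simulation with Amber14SB and another with Amber96, both in OBC. Give each eight replicas between 300 and 455.5 K, 1 μs per replica, and exchange attempts every 1 ps.

2. Do two 10 μs simulated tempering runs, pairing Amber96 with OBC and Amber14SB with GBN2. Use eight temperatures between 300 and 500 K, with attempts every 6 ps.

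3. Throw away the first 10% of each, extract the 300 K frames, and join equal numbers from all four so that none outvotes the rest.

4. Superimpose the frames, retain enough backbone principal components for 80% of the variance, and cluster with HDBSCAN. Take the centroid of the largest cluster.

The variety of protocols is what matters most. Their wrong basins tend to differ and get diluted, although one that recurs can still come out on top. Expect a near-native backbone for most peptides like yours, typically about 1 Å RMSD from experiment. That is about as good as the best single protocol, without your having to identify it, and the whole set is cheaper than one explicit-solvent run.

Then define the query from the turn's backbone atoms and Cα–Cβ directions in that pooled centroid, rank the library against it, and order your forty from that ranking.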